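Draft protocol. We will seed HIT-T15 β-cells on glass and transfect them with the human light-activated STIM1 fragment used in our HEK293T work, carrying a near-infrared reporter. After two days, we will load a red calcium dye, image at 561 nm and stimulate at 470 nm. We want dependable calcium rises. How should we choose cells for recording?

Comments. Accidental activation during imaging is the obvious concern, but 561 nm lies outside the blue sensor's range.

Less obviously, you supply half of a working pair and leave the other half to a new host. Raising one half need not raise output, and may upset their balance. Here the fragment needs native Orai channels, and in HIT-T15 bright cells respond more weakly than dim ones, possibly because channels are scarce. Choosing the brightest could make a sound tool look useless, although nearly all expressing HEK293T cells respond.

Co-expressing the matching channel makes responses largely independent of brightness, so proceed as follows.

1. Compare the fragment alone with fragment plus human Orai1 on one transcript.
2. Record the whole brightness range, including barely positive cells and nonresponders.
3. Plot resting signal, F0, and (F − F0)/F0 at about 100 seconds against brightness.
4. Adopt the paired construct at a modest dose once you confirm that it restores responses in bright cells.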